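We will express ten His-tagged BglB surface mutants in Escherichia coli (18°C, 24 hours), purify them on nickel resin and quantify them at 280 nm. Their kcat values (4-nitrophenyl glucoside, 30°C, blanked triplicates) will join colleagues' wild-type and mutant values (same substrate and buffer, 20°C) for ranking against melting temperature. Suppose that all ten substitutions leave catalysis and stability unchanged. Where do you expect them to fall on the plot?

Your mutants will be assayed ten degrees warmer than your colleagues' enzymes, and kcat depends on temperature. For a typical glycosidase activation energy of roughly 40 to 60 kJ/mol, going from 20°C to 30°C raises turnover about 1.7- to 2.3-fold. Blanking removes spontaneous substrate hydrolysis but leaves that acceleration intact.

Unfolding could offset the gain if the enzyme were close to melting. Assuming this is the usual Paenibacillus BglB, it melts at roughly 40 to 45°C, so a variant with wild-type stability should remain largely folded during a short assay at 30°C. You would have to lose about half the activity to cancel the increase, which is unlikely.

Differences between people, preparations and dates could also shift your whole set. Purity, active fraction and quantification at 280 nm might plausibly contribute errors of roughly 10 to 30 percent. That would blur close rankings, but it is smaller than the expected temperature effect and has no predictable direction. Warming also slightly changes nitrophenol ionisation and possibly buffer pH, so use a product standard at the assay temperature, although this too should be a smaller correction.

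I expect your ten mutants to cluster at the wild-type melting temperature but at about twice the wild-type kcat, or roughly 0.3 units higher on a log10 axis. They will look like faster enzymes that paid no stability penalty, even though the substitutions did nothing, and pooling them could distort any relationship between activity and stability. Measure them at 20°C with a wild-type preparation alongside before combining the data. If you must use 30°C, run wild type there too and plot each kcat relative to wild type at the matching temperature. Your neutral mutants should then fall on the wild-type point, within experimental scatter.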